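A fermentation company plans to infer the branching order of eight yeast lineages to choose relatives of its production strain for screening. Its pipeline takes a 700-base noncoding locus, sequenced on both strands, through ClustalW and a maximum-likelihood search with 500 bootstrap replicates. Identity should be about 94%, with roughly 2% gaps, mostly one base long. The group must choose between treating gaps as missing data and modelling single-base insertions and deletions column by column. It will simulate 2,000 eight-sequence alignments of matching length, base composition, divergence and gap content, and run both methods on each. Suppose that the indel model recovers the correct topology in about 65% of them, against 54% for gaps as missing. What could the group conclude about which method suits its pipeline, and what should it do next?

Your gain of 65 − 54 = 11 points is unlikely to be chance. With 2,000 datasets, each success rate has a standard error of at most √(0.25/2,000), or 1.1 points, so more replicates would add little.

The size of the gain is also plausible. Two sequences differ at about 700 × 0.06 = 42 sites, and each has about 700 × 0.02 = 14 gap positions. If a short internal branch carries a fiftieth of that divergence, which is an assumption, it has about one substitution. A single shared gap could then decide it, but so could a single misplaced gap.

That makes the origin of the gaps important. As described, your simulation hands both methods the true alignment, whereas your pipeline hands them ClustalW's estimate. At 94% identity most columns will be right, but errors concentrate around gaps, especially in the single-base runs common in yeast noncoding DNA. ClustalW also places gaps following a guide tree, so the indel model could count that tree's mistakes as evidence. Treating gaps as missing is less exposed to this risk, and bootstrapping would not reveal it because it resamples the same columns.

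Counting a long gap as several events is a lesser concern, since most of yours are one base long. Matching gap content, however, does nothing to reproduce errors in gap placement.

You can therefore conclude that the indel model does better on correctly aligned data from this simulation, but not yet that it suits your pipeline. Strip the gaps from the same 2,000 datasets, realign them with your ClustalW settings, and rerun both methods, comparing paired recovery of the true topology. No bootstraps are needed for this. Adopt the indel model if its advantage survives. I expect the advantage to shrink, with moderate confidence, but cannot tell whether it will vanish.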